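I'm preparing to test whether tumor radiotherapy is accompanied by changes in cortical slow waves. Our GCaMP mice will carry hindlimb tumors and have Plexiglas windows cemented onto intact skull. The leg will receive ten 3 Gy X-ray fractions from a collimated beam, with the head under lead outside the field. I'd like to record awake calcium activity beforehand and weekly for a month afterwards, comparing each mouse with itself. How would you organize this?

Your before-and-after design is suitable. The order of surgery becomes a concern when a cemented Plexiglas window sits in the beam during whole-brain treatment. Informal evidence indicates that the view can then deteriorate, which could be mistaken for a neural change. Your beam goes to the leg and the head is shielded outside it, so you have no reason to postpone implantation or run a window irradiation pilot.

1. Implant windows in age-matched mice on a common schedule. Let them recover, then give them a week to get used to head fixation, so that early recordings do not mainly reflect stress.
2. Record baselines at a consistent stage of tumor growth. Choose illumination and camera settings now and retain them for every session.
3. Randomize the tumor-bearing mice to radiation or sham treatment, balancing tumor size. Give both groups the same anesthesia, positioning and handling, since these can influence cortical activity.
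4. Deliver the ten fractions, confirming the field and shield placement as part of each day's normal setup.
5. Image weekly at the same time of day. Track movement, arousal, body weight and tumor size, because a drowsy or unwell mouse can have different slow waves.
6. Inspect the windows as you would in any chronic imaging project. Ordinary clouding can occur in either group, so apply one exclusion rule to both, without knowing the treatment assignment.
7. Calculate each animal's change in slow-wave power from baseline, and compare those changes between groups with the mouse as the unit of analysis. Here the shams do account for window aging, because neither group's windows are in the beam.

Keeping individual baselines also helps you account for stable differences between animals, such as indicator expression. Go ahead with implantation first, and use each mouse's pretreatment recording as you intended.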